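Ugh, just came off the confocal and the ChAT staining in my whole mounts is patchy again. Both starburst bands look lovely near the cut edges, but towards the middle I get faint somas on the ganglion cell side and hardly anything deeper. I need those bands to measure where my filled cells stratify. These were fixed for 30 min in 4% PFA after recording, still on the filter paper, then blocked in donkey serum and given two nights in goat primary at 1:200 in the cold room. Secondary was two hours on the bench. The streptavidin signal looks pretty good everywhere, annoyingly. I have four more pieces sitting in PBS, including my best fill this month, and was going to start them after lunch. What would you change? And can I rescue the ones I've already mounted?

This looks like poor antibody penetration. The lovely edges show that the antibodies work, and streptavidin gets in more easily because it's smaller.

Take the remaining pieces off the filter and stain them free-floating on a rocker. You don't mention detergent, so use 0.5% Triton X-100 with 5% donkey serum in the block and both antibodies. Block for two hours, then give the primary five to seven days at 1:200 and 4°C, with 0.02% azide. Wash for an hour three times, give the donkey anti-goat two nights in the cold, and wash again. Before starting, gently remove any leftover vitreous, which could explain why even the superficial somas are faint.

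Start three today and keep your best fill cold and dark in PBS with azide until you've seen one. If the centre is still weak, try the primary at room temperature for three days, or add relief cuts well away from the cell.

The mounted pieces are probably rescuable, especially from non-hardening mountant. Image the fills first, soak the coverslips off in PBS without prising, wash well and restain as above, including streptavidin with the secondary. Then reimage the fill and ChAT together, since band depths at the edge won't reliably apply at your cell.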